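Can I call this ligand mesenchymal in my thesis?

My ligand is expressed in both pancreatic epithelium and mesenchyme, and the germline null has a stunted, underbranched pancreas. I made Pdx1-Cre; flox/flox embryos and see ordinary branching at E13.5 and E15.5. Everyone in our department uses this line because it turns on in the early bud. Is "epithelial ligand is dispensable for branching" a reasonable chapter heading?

Best answer: Results like yours arise either because the epithelium manages without its own ligand or because cells that escaped Cre keep secreting it. Early onset does not distinguish these. Run an in situ probe lying within the floxed exon at your branching stages, and try Ptf1a-Cre with Cre-only controls, since a later driver sometimes reveals what the first missed. That is not every lab's experience, so test it with your mice. Unless you demonstrate near-total loss, preferably with both lines agreeing, use "No branching defect detected in Pdx1-Cre mutants at E13.5 or E15.5."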